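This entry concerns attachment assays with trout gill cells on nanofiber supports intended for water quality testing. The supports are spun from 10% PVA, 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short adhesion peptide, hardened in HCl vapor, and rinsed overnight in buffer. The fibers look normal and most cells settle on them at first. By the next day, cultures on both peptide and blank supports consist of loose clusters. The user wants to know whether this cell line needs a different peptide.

Likely cause: The overnight rinse removed the peptide. Acid vapor stabilizes the fibers without securing what is blended into them, so normal appearance is no reassurance. Water or medium as the first bath causes the same loss. Raising the dose or soaking in 1 M HCl will not help.

Remedy: Start a new batch and make sodium hydroxide its first bath. No separate coupling reaction is needed.

1. Cure for two minutes soon after spinning, then hold the supports dry under vacuum.
2. Without rinsing, submerge them in 1 M NaOH at room temperature for 12 hours. This is the decisive step, and it preserves fiber and pore dimensions. The solution is corrosive, so protect skin and eyes.
3. Rinse repeatedly in medium until the pH remains that of unused medium.
4. Fit the supports into wells and irradiate with UV for 12 hours.
5. Incubate in medium for 6 hours at 37 °C, then cool to the fish cells' growth temperature.
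6. Add 30,000 to 100,000 cells in 500 µL to each well of an eight-well plate.

Confirmation: After a few hours, shake for 10 minutes at 50 rpm and count both bound and floating cells. Without shaking, expect most cells to cling even to blanks. Treat those blanks with NaOH as well, since it can itself affect adhesion. Look for cell layers within two days.

If trouble persists: Follow a fluorescent peptide in supports and liquid through 24 hours in base or water, then give the base-treated pieces a day in water, when little should emerge. Match the standards for pH and test the dye alone in alkali. Consider another peptide once retention is confirmed.

Limits: Support comes from one formulation and one base concentration, so verify performance with gill cells. Retention over weeks is unproven. For proteins, alkali-sensitive peptides or polyester fibers, consider coating or coupling after washing.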